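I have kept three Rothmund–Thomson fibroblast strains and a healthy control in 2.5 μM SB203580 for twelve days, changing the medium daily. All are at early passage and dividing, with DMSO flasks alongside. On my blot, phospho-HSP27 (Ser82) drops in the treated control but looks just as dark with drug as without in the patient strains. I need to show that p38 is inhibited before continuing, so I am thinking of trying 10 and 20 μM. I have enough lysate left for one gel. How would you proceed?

Stay at 2.5 μM and spend that gel on total MK2. In Rothmund–Thomson fibroblasts, phospho-HSP27 can remain strong while p38 is blocked, probably because another kinase maintains Ser82. The drop in your healthy control does not validate the marker for your patient strains. MK2 is phosphorylated directly by p38, which makes it the closer test.

Run each strain's DMSO and drug samples side by side. Separate the 45–50 kDa region well, and pick a loading control that runs elsewhere, such as vinculin. In each DMSO lane, find the doublet, whose slower, upper band is activated MK2.

- If the drug removes the upper band and leaves the lower one, p38 is inhibited. Continue at your present dose, because raising it would invite off-target effects.
- If the upper band survives, check your stock and daily dosing.
- If DMSO gives no doublet, the test is inconclusive. Locate the shift using cells given 30 μM anisomycin for 45 minutes.

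Evidence for this HSP27 behaviour is limited, so judge each of your strains separately.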